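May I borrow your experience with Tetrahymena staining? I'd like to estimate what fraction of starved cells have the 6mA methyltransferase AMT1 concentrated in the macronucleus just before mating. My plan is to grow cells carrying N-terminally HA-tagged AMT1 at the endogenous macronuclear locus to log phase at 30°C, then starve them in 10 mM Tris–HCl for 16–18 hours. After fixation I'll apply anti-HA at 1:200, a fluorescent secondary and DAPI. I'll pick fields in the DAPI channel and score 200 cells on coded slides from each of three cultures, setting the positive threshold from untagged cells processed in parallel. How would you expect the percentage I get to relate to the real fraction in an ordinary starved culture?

Let's trace what has to happen for us to score a cell correctly: it must carry the tag, put the tagged protein in the usual place, and stain above background.

We might first worry that HA impairs methylation. However, we are measuring location, and an enzyme can lose activity while still entering the nucleus. To shift our percentage, this small tag would have to disrupt targeting or stability, or damage function enough to change the cells' physiology. Severe AMT1 loss impairs growth, so a line that grows and starves normally makes that unlikely.

Next, the macronucleus holds roughly 45 copies of the locus, which segregate randomly. A partly replaced line could produce cells with few or no tagged copies, giving false negatives. That matters mainly for a fresh or unstable transformant. Assortment to full replacement is routine in making such strains, and we can confirm it from the strain's genotyping or by PCR for the untagged allele.

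Finally, our untagged threshold accounts for nonspecific staining, but very dim nuclei could fall below it. That should mostly affect borderline cells, whereas clear concentration in the large macronucleus is easy to see against the cytoplasm.

With an established line, we should therefore get a percentage close to the real fraction, perhaps slightly low from dim cells. Starving for 16–18 hours in Tris gives the ordinary mating-competent state, and choosing fields by DAPI avoids favouring bright cells. We can report it as the fraction with detectable macronuclear enrichment of HA-AMT1.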